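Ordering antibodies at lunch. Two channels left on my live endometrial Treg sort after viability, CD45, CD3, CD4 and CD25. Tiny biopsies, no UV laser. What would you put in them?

I'd order CD127 and TIGIT. Neither needs UV, and assuming CD25 is on PE and these channels are free, I'd use:

1. CD127 on BV421, clone A019D5, helps separate Tregs from activated conventional cells and keeps your sort comparable with published work. Use PE-Cy7 if you have no violet laser.
2. TIGIT on APC, clone A15153G, adds a positive marker that enriches for FOXP3+ Helios+ cells. Some conventional cells express it too, so read it alongside CD25.

Start at the supplier's test size, usually 5 µL per 100 µL, for 20 to 30 minutes at 4°C with Fc block, and titrate on blood to spare tissue.

Gate on CD25-high cells first and keep the CD127 boundary generous, since a tight blood-style gate can lose tissue Tregs. Before committing precious samples, fix one digest and check where the FOXP3+ cells fall, borrowing the CD45 channel if necessary. If many are CD127-positive, try replacing CD127 with CD26, which mainly marks conventional cells, and gating CD25-high CD26-low. That is a term decidua gate and may not hold in every lab or in endometrium, so check its purity and recovery against FOXP3 first. Put some PBMCs through your digestion too, because enzymes, especially dispase, can strip CD4 and other epitopes.

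Swap TIGIT for CCR8 if you specifically want activated tissue Tregs, or for a CD14/CD8 dump if background is your main problem. I'd also swap it for suppression assays, since the antibody may block TIGIT function. With tiny biopsies, skip magnetic pre-enrichment and sort straight into medium in low-bind tubes, or lysis buffer for bulk RNA.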